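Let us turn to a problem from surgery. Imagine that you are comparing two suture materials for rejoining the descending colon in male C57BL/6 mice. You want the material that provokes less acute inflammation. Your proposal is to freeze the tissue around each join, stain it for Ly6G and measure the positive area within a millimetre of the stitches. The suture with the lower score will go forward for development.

Ask which cells will fill that area. In young adult female BALB/c mice, the lining of the distal colon makes its own Ly6G and stains strongly in perfect health. The proximal lining shows little or none. Whether your C57BL/6 males share this pattern is unsettled, so design the experiment to allow for it.

If they do, a field containing more intact lining scores higher. You could end up penalising the suture that preserves the mucosa best.

So give neutrophils an independent label. Incubate your fixed, permeabilised, blocked sections overnight at 4 °C with conjugated antibodies against neutrophil elastase and Ly6G, then wash and image on the confocal. Put distal colon from unoperated mice in the same run. Neutrophils are scarce there, so a stained lining tells you that Ly6G area cannot measure infiltration in your animals.

Then rank the two sutures by elastase-positive cells per square millimetre around joins made at the same level of the colon.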